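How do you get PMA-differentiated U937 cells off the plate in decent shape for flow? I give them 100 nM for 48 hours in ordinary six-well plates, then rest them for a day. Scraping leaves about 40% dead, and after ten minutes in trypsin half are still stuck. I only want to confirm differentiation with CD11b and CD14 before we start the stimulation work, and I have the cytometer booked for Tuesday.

I'd use cold PBS with EDTA, with Accutase as the backup. Skip trypsin, which can reduce CD14 staining.

1. Collect the medium to keep any floating cells, then rinse twice with calcium- and magnesium-free PBS.

2. Add 1 to 2 mL of cold PBS with 5 mM EDTA per well and leave on ice for 15 to 20 minutes.

3. Tap the plate, pipette gently across the surface with a P1000, and collect into cold buffer with 2% serum.

4. Give any remaining cells 1 mL of Accutase for 10 to 15 minutes at 37 °C, then pool them so you don't lose the most adherent population.

5. Spin at 300 g for five minutes, block Fc receptors, and stain with a viability dye included.

Treat undifferentiated cells identically, and bring unstained samples of both because PMA increases autofluorescence. Expect a clear CD11b increase, while CD14 may rise only modestly.

Try one spare well before Tuesday. If you're still seeding, also set up an ultra-low attachment plate, from which cells come off by pipetting, though the phenotype may differ somewhat from that on your assay plastic. Temperature-responsive UpCell plates are another good option if available. Adding PMA on Saturday fits your schedule, or Friday if you wash on Sunday and rest for two days.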